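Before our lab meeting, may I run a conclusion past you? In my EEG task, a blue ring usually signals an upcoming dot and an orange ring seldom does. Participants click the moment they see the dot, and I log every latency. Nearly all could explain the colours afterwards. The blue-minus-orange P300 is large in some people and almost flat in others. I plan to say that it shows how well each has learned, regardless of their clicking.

Your flat participants may know the colours but rarely use them to prepare. Test that among those who explained the rule. Pair each person's orange trials with unused blue trials of similar latency, trying 5, 10 and 15 ms tolerances, and recompute blue minus orange. Then take blue trials alone and compare amplitudes in the quickest and slowest thirds. If the difference disappears at equal latency but returns as quick minus slow, report cue use, and assess knowledge from their explanations. This pattern has not appeared in every lab, so run both checks before presenting.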